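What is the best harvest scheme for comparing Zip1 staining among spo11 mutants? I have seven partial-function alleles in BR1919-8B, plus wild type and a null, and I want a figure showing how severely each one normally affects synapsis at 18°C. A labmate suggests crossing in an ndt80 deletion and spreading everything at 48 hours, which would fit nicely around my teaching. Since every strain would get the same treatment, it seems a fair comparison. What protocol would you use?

I would leave NDT80 alone, because equal treatment does not have equal effects here. With exactly that arrest, some severe hypomorphs that normally manage only rare, partial synaptonemal complex (SC) show at least some in nearly all prophase nuclei. Hands-on experience is that other alleles improve slightly or not at all. Your figure could misstate the gaps and possibly the order, while wild type looks perfect because it synapses fully either way. The gain probably comes from breaks continuing to form, though existing breaks might just have longer to engage the homolog.

Here is what I recommend, even though its ranking accuracy hasn't been checked against arrest.

1. Sporulate isogenic NDT80 diploids, all at 18°C. Many spo11 alleles are cold sensitive, so don't mix temperatures.
2. Harvest at 30 hours, near peak SC. If you move the whole experiment, use 24 hours at 22°C or 15 hours at 31.5°C. Another background needs its own time course.
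3. Stain spreads for Zip1 and Red1. Red1 identifies prophase nuclei and roughly matches stages.
4. Score at least 100 Red1-positive nuclei per strain. Call zero or one Zip1 line no SC, two or more partial SC, and lines throughout full SC.

If your schedule makes arrest necessary, first score every allele both ways in replicate cultures. Verify that the arrested cells do not divide and that, in both arms, wild type makes full SC and the null does not. If the partial and full SC scores both agree, you can use arrest for those alleles at that duration and temperature. Don't assume that shortening or warming it lets you skip this check.

A disagreement won't tell you the mechanism, and a small gain may only mean that fewer nuclei are in early prophase. If the arms differ, draw your figure from the NDT80 cells and report the arrested cells separately.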